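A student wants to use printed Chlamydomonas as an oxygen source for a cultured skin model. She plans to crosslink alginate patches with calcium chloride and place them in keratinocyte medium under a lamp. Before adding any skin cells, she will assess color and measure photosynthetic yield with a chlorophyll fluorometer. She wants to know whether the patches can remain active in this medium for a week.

**1. Would green patches on printing day and an apparently harmless ingredient list justify her plan?**

No. Printed Scenedesmus also looks normal at first, and most components of its RPMI-based co-culture medium seem compatible with it. Yet when it goes straight from strontium crosslinking into that medium, it does not grow, and its photosynthetic signal disappears within four days. An immediate five-minute soak in its own TRIS-phosphate medium prevents this. A 30-second rinse keeps only about a fifth of the normal yield.

Those facts come from one strain in alginate-methylcellulose under red light. Her alga, ink, crosslinker and medium differ, so she has to find out whether her patches need the same protection.

**2. How should she find out?**

She should have both media ready, print one algae-only batch of at least nine patches, and crosslink them together. On removing the bath, she should immediately divide them into three sets of at least three.

The first set goes directly into keratinocyte medium. The second is submerged in Chlamydomonas growth medium for a timed five minutes and then moved into keratinocyte medium. She should use the actual growth medium, since plain buffer has not been shown to serve. The third set stays in algal medium as the control.

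She should light all sets equally and record greening and yield on days four and seven. She should keep patches with weak early readings, as even soaked Scenedesmus can take four to seven days to reach full yield.

**3. What should she do with each outcome?**

The comparison reveals whether there is a transfer problem, without explaining its mechanism. If the control fails, she should correct the culture and start again. If nothing but the control grows, she should test the keratinocyte medium. If the first two sets grow equally well, she can omit the soak. If the second beats the first, she should give every future patch those five minutes.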